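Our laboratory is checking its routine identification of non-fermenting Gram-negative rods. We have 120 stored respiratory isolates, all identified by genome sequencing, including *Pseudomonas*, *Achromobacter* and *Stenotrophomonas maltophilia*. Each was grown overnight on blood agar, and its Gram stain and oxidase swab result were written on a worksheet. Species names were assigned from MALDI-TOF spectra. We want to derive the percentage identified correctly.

Begin by tracing how a colony becomes a name, because only inputs to that process can alter its accuracy.

In some biochemical systems, such as MicroScan, the operator enters an oxidase result that becomes part of a biotype code. *S. maltophilia* can read positive with one oxidase product and negative with another, so the product can change the reported species. Such systems call for verifying the product on several isolates of that species and confirming suspect positives with another brand.

Here, the names came from MALDI-TOF. The instrument records a protein mass spectrum and matches it to a library. The oxidase reading stays on the worksheet and has no route into that match. The usual calculation therefore applies, and no second oxidase product is needed.

1. Fix the acceptance rule, using the manufacturer's score threshold for species identification.
2. Compare each result with the sequencing identification. Count accepted, matching names as C, accepted but different names as W, and results without an accepted species name as U.
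3. Check that C + W + U = 120, since each isolate belongs to exactly one group.
4. Calculate the proportion correct as p = C/120, and multiply by 100 for a percentage. Keep unidentified isolates in the denominator, since dropping them would flatter the method.
5. Report W/120 and U/120 separately, because a wrong answer and no answer have different consequences.
6. Attach a 95% Wilson binomial interval to p, using C successes in 120 trials.
7. Repeat the calculation within each species. Overall accuracy is the sum of each species' share multiplied by its accuracy, so it depends on the collection's makeup.

Investigate any mismatches in the ordinary way, by checking culture purity, spot preparation and library coverage.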